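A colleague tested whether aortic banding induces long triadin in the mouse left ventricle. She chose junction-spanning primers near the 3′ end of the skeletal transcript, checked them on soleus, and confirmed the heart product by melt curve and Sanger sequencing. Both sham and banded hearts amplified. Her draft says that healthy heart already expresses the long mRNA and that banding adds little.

Neither conclusion follows yet. Within cardiac Trdn, the Trdn-as promoter also produces a sense transcript that splices its own unannotated first exon onto the downstream exons. Her amplicon is identical from either RNA, so sequencing cannot distinguish them, and success in soleus says nothing about its source in heart. This background could mask a real induction. She should repeat the qPCR with the forward primer upstream of the internal promoter, crossing from shared sequence near exon 8 into skeletal-specific exons 9–10 and excluding the cardiac end, then recalculate the change over sham.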